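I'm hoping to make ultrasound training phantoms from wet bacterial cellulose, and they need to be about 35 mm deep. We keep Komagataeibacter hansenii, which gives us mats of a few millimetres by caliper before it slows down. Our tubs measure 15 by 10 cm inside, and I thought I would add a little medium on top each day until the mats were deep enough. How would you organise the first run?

I would build the run around holding the first mat in place. Left floating, it grows heavier until even a 1 mm addition can flood it. A new mat then starts overhead, and your phantom ends up as separate sheets with liquid between them.

Suspend woven stainless steel mesh from each rim so that it lies flat and cannot shift, with at least 50 mm of space above. Pour inoculated medium just up to the mesh. Start with 1 mm openings, which let cellulose grow in yet release it with little waste. Openings around 0.2 mm provide no hold, whereas 2 mm openings retain more of the harvest.

When a mat has formed in the weave, add 15 mL on top daily, which covers your 150 cm² to 1 mm. Measure daily and provisionally allow six to seven weeks. Then peel, wash and slice downward through it. Bands are fine provided that they don't slip apart.

These are rough working values for K. xylinus, so include tubs with somewhat finer and coarser mesh, plus one fed identically without any. Compare their grip, cohesion and peeling losses.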